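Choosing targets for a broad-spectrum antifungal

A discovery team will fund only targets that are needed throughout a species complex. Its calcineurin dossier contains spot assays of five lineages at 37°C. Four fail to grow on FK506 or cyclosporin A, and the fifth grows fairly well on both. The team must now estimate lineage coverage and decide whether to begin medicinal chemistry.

Coverage should be scored from genetic loss of the target, with the fifth lineage marked unresolved until then. Its mild response is probably a minimum estimate of its need for calcineurin. The two compounds use different binding proteins, but neither is guaranteed to inhibit fully in that lineage, however well they work in its relatives. Counting it as uncovered could discard a sound target.

The team should obtain two independent catalytic subunit knockouts per lineage, preferably with native-locus complementation. Each is compared with its untreated parent in fivefold spot dilutions at 37°C, allowing for defects at 24°C. A loss of n spots represents roughly a 5^n-fold reduction. The fifth lineage will probably lose more through knockout than through treatment.

Even a knockout that still forms colonies does not justify rejection, since its lead over other knockouts may disappear in liquid. Triplicate shaken growth curves, run at both temperatures for up to 96 hours, should precede the funding decision. Evidence for these gaps is narrow, and no conversion factor can replace the measurements.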